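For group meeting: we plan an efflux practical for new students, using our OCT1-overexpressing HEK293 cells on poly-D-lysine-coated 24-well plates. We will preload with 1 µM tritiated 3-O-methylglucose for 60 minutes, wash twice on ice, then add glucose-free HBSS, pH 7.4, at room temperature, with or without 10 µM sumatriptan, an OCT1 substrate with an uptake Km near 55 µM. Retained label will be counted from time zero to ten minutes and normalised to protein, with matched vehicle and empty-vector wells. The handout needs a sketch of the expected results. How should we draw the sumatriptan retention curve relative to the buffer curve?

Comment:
The sketch depends on which door the label uses to leave. An external substrate can speed efflux by helping a shared carrier return to its inward-facing state, so with OCT1 cells and an OCT1 substrate it is tempting to draw a steeper sumatriptan curve. But 3-O-methylglucose is a neutral, essentially unmetabolised sugar that crosses through the cells' own GLUT carriers. We have no good reason to expect meaningful passage through OCT1. Sumatriptan at 10 µM will run that transporter at roughly 15% of its maximum uptake rate, but on a route the label is not using.

Could the drug reach sugar efflux indirectly? Cation entry might depolarise the cells slightly, but GLUT transport is electroneutral, so voltage is not part of its driving force. Swelling could change the internal sugar concentration, yet even tenfold accumulation of sumatriptan would add only 0.1 mM solute against about 300 milliosmolar already present. Neither effect should visibly move a retention curve.

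The most credible way for the lines to separate is that OCT1 concentrates the drug inside, where it might block the inward-facing sugar site, as cytochalasin B does. That would slow the loss of label, particularly in overexpressing cells. However, accumulation alone does not confer affinity, and nothing here suggests that sumatriptan binds GLUTs appreciably. Serotonin receptor signalling is similarly unpromising, since these cells were not engineered to express its target receptors and we are watching only ten minutes at room temperature.

Finally, sugar exit may be quick, and some label will escape even during the cold washes. That affects the starting counts and how early the curve flattens, but it applies equally to both treatments, so we can leave the steepness schematic.

We will draw the sumatriptan curve superimposed on the buffer curve, both starting at 100% and decaying towards the same low plateau, with the empty-vector pair behaving much the same. We are quite sure that any gap students see will be within ordinary well-to-well scatter.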